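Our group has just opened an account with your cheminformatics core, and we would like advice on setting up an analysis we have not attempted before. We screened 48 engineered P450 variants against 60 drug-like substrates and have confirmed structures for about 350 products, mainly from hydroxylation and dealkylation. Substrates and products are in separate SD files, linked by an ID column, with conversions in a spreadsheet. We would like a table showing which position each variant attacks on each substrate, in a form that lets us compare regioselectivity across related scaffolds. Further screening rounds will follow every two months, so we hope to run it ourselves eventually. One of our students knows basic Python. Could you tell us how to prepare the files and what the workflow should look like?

Keep both SD files, with unique substrate and product IDs, and reshape the spreadsheet to one row per variant, substrate, product and round. Include conversion and individual product amounts, since regioselectivity needs product ratios, and distinguish untested from undetected.

Have your student build an RDKit notebook that strips salts, aligns each pair by maximum common substructure and records the attacked atom. Avoid substituting RXNMapper: your pairs list no oxygen source, so it can map an existing oxygen onto the new hydroxyl and create false sites. For dealkylations, use the carbon that loses the heteroatom. Merge symmetry-equivalent positions and review ambiguous or multistep products manually.

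Number each scaffold's core once and transfer that numbering to its analogues, then tabulate each site's share of total product by variant and substrate.

Start with 30 products you've assigned by hand and keep them as a test for every round. Compare variants at similar conversions, as overoxidation distorts ratios.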